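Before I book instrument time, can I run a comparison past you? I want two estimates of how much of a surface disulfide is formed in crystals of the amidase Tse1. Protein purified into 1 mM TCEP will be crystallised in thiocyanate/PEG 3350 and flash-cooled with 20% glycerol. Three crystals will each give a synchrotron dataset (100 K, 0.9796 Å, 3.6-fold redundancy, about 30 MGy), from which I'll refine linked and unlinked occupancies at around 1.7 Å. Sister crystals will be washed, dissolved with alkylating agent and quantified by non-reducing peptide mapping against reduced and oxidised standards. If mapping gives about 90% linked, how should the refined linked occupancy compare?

Let's follow a crystal through and ask what each step does to those sulfurs. TCEP reduces disulfides, but it is gradually used up during crystallisation, and both sets of crystals share that history. Thiocyanate is a poor reductant, while peroxides in PEG favour oxidation, again in both sets. Washing and dissolving could let free thiols oxidise, but prompt alkylation should keep that small. Glycerol and cooling should leave the bond alone.

That leaves the beam, which only the diffraction crystals see. Besides diffracting, X-rays release electrons that remain mobile at 100 K, and disulfides are among their best traps. The bond lengthens and then breaks. Glycerol scavenges hydroxyl radicals but offers little protection against these electrons, and we can't count on thiocyanate to save it.

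Is our dose enough to matter? Disulfide damage commonly appears within a few MGy, often sooner at exposed sites. Our 30 MGy is around the conventional limit for overall diffraction, far beyond that onset. The merged data average over the exposure, roughly 15 MGy, so we could have a good 1.7 Å map of a substantially broken bond. All three crystals could agree because they share the same damage.

So we should expect the refined linked occupancy to fall clearly below 90%, plausibly by tens of percentage points, though the amount depends on the site. Mapping is the better estimate for the unexposed crystals. For a fair comparison, let's collect complete datasets at roughly 1 MGy or less, spreading the dose across positions or crystals, then repeat the sweeps and extrapolate occupancy to zero dose. Splitting the planned data won't work well, since 3.6-fold redundancy leaves too little for complete low-dose subsets.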